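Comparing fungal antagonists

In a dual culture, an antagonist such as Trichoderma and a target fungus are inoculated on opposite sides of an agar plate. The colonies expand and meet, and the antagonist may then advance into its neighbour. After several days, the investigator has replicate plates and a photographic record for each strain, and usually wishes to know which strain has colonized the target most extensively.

Colonization has depth as well as area. Trichoderma may enter along the agar beneath a colony or form a denser mat on top, so similar-looking plates can hold different amounts. The discrepancy depends on the host and has not been widely measured. Vertical sections of spare plates help reveal it in a given pairing.

The essential step is to collect the entire target colony, from the overlying growth to the layer against the agar, excluding antagonist beyond its edge. Weigh, freeze and homogenize this material, and extract a weighed portion. Perform absolute qPCR with Trichoderma-specific primers, choosing a target with the same copy number in every strain.

Known standards give the line Cq = a + b × log10(copies). The colony total is then 10^((Cq − a)/b) × dilution factor × (elution volume/template volume) × (harvest mass/extracted mass). Compare log10 totals within each host, treating each plate as one replicate.

These totals include spores and dead cells and do not demonstrate killing. Photographs remain adequate when only surface spread is of interest.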